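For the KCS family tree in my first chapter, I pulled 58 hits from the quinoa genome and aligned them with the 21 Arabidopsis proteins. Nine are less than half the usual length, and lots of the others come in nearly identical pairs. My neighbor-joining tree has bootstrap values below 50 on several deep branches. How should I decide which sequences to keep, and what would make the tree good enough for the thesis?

Keep every distinct locus with an intact KCS gene, and switch to maximum likelihood. Quinoa is allotetraploid, so your pairs are probably homeologs and both belong.

1. Keep one protein per locus, using genome coordinates to separate isoforms from homeologs and tandem duplicates.
2. Confirm the FAE1/CUT1/RppA and ACP synthase III C-terminal domains in InterPro.
3. Check the nine short hits against flanking DNA, RNA-seq or a newer assembly. Repair faulty models, and list true fragments in a supplement.
4. Align with MAFFT L-INS-i, trim with trimAl (gappyout), and run IQ-TREE with ModelFinder and 1,000 ultrafast bootstraps, treating 95 or above as strong support.

Deep branches may stay weak, which is fine for a thesis. Collapse them, and name the supported clades after their Arabidopsis members.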